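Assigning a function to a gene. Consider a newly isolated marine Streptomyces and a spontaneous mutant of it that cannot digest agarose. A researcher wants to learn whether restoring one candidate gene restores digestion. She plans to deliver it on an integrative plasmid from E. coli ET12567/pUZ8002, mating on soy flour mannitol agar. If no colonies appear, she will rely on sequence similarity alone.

One failed mating condition is too little reason to abandon complementation. Streptomyces sp. MC1 yields clones with plasmid pSC001 on casein starch agar, yet none on soy flour mannitol. On casein starch, its yield is typically ten to thirty times higher from donor S17-1 than from ET12567/pUZ8002. Since another strain need not share either preference, the researcher should test both donors on both agars at the outset, using one spore batch and plasmid-free donor controls. After confirming both plasmid–chromosome junctions by PCR, she keeps the standard pairing if it suffices, or takes the best alternative, and then assays digestion.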